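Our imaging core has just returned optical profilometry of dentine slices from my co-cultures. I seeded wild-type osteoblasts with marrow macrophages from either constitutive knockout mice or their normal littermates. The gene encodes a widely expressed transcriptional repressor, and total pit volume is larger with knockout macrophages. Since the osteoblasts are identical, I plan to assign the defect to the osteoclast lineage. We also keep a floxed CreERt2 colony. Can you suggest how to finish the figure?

Matching the osteoblasts controls the cells' present surroundings, but the knockout precursors were raised in an entirely mutant body. Conditioning there, or a shift in precursor proportions, could account for all the extra excavation. Profilometry cannot distinguish that from loss of the repressor within the cells.

Build the deciding panel from your floxed colony. Isolate macrophages from tamoxifen-naive Cre-positive and Cre-negative littermates. Expose one portion of each to 300 nM 4-hydroxytamoxifen for 72 hours and another to vehicle, adjusting for deletion and survival. Verify protein loss, wash, and seed onto dentine with one batch of wild-type osteoblasts. Run parallel wells with M-CSF and submaximal RANKL in case the co-culture saturates.

Calculate treated-minus-vehicle pit volume per mouse, then subtract the Cre-negative mean from the Cre-positive mean. An effect resembling your original one supports the lineage assignment. A confidence interval near zero that excludes it favours other cells, without ruling out a role in early progenitors. Until then, the legend should say only that marrow from knockout animals yields more resorption, which could reflect either its genotype or its former environment.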